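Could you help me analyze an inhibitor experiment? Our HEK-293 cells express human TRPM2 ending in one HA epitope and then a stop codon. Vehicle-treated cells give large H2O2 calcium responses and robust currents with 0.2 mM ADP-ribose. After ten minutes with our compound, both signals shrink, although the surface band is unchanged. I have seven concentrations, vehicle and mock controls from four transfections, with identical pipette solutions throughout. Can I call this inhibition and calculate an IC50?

A surface band shows where TRPM2 is, but it does not show whether the channel can open. This matters when the human protein carries three C-terminal HA copies, which suppress peroxide responses and ADP-ribose currents while allowing surface delivery. Yours stops after one copy and responds strongly in vehicle, so keep the construct and analyze the inhibition normally.

1. Divide each peak current by cell capacitance, using one voltage throughout.
2. Within each transfection, average by condition and calculate remaining activity as (treated − mock)/(vehicle − mock).
3. Fit activity = 1/[1 + (concentration/IC50)^h], where h is the Hill slope. Include a lower plateau if inhibition levels off above zero, and check that your concentrations bracket the midpoint.
4. Average log IC50 across transfections, calculate its confidence interval, and convert back to concentration.
5. Analyze the baseline-subtracted calcium responses separately, since a compound can also act on peroxide or upstream signaling.

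You can report a concentration-dependent fall in current as inhibition of TRPM2 activity without detectable surface loss. State the pipette ADP-ribose and calcium concentrations alongside the IC50.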